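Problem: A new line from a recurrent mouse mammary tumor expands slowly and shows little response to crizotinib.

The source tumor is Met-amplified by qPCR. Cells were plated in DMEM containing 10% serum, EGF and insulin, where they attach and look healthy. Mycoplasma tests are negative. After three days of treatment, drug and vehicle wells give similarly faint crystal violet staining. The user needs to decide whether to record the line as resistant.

The usual first move is to raise the crizotinib concentration. That invites off-target toxicity and leaves the faint vehicle wells unexplained. Met-amplified cells may still need the ligand HGF, even in rich medium, and without it there may be almost no proliferation to block.

1. Restart from tumor digest if possible, adding 250 ng/mL recombinant HGF on day one. Carry a smaller culture without it.
2. Measure Met copy number in tumor and culture, normalized to a reference gene and normal tissue. Late supplementation may not rescue a flask already overtaken by non-amplified cells.
3. Count the starting cells, then give vehicle, HGF, 500 nM crizotinib, or both agents for three days. Treat a non-amplified line alike.
4. Compare log2(final count/starting count) between drug and vehicle at each HGF level. Record resistance only where the matching control grew.

Growth that appears with HGF and disappears with drug indicates a sensitive, ligand-dependent line. Support for this fix is thin and labs report mixed results, so check that your counts and phospho-Met both follow that pattern.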